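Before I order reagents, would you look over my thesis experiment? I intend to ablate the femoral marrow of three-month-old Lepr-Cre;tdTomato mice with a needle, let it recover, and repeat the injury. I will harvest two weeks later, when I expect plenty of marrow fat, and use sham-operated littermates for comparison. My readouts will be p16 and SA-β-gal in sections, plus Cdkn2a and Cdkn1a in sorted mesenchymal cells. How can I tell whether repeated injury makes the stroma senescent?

The standard analysis pools all marker-positive tdTomato cells, and its flaw is that they are not all stroma. Some stromal cells become adipocytes after repeated injury and keep the label. In young adult femurs at your time point, adipocytes carry most of the signal.

Conversion is a likely reason for the rise, though cells might become senescence-like beforehand or enter a p21-dominated state that your stains miss. Higher transcripts in your sort, which probably includes few adipocytes, would leave a stromal contribution possible without identifying the expressing cells.

I suggest this plan, in which the second and third steps matter most.

1. Prepare 7 µm cryosections from sham and injured bones. Combine each senescence stain with antibodies to perilipin (P1873) and LepR (AF497), both at 1:200. Use anti-p16 (ab241543) at 1:200, and SPiDER-βGal at 1:2000 in citrate–phosphate buffer for 1 hour at 37 °C.
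2. Keep separate scores for adipocytes and for perilipin-negative, LepR-positive stroma. Do not count labeled osteoblasts as stroma. Try z-stacks first when you cannot tell which cell owns a nucleus.
3. For each animal, divide marker-positive, non-adipocyte reporter cells by all non-adipocyte reporter cells. Check whether injured mice still exceed shams.
4. If you want independent confirmation, one workable route uses separate p16-creER reporter mice. Inject 2 mg of tamoxifen intraperitoneally two days before harvest, then apply the same identity stains.
5. If your thesis makes claims about function, culture fewer than 10^5 nucleated marrow cells per cm² for 21–28 days and count colonies. Staining does not establish functional senescence, and stroma with little signal can still lose regenerative capacity.

If excluding adipocytes erases the increase, report it as adipocyte-associated. If both cell types contribute, present each. Write that the stroma is senescent only if the increase persists in perilipin-negative, LepR-positive cells and an arrest or DNA damage marker supports it.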